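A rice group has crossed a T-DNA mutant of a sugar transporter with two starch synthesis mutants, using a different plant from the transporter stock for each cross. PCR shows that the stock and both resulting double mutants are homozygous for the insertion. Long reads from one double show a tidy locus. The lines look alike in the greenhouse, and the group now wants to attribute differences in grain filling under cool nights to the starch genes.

Start with what produces the bands. One PCR detects an insertion junction, and the other detects the intact allele. A chromosome with a large duplication beside the insertion can give the same result as one without it. A homozygous stock can therefore contain both, and each cross can pass on a different version. Greenhouse growth may reveal neither. It follows that the tidy sequence describes only the line sequenced.

1. Since founders determine what is inherited, record each line's individual parent and sample the seed generation used for grain measurements.

2. Obtain long reads from every line and assemble each locus separately. This is the essential step.

3. A duplication longer than the reads can leave the flanks looking normal, so count copies too. If k of the two homologues carry one extra copy, reads come from 2 + k copies. Window depth divided by the genome-wide median is thus about (2 + k)/2, giving 1, 1.5 or 2. Plot this over several hundred kilobases on each side, and find breakpoints and orientation from split reads.

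4. If a variant appears, screen individuals from all lines and the stock by breakpoint PCR. A random plant misses a type of frequency p with probability 1 − p, so n plants detect it with probability 1 − (1 − p)^n. For p = 0.1, 29 plants give about 95%.

5. Since effects can depend on conditions, grow the stock under cool nights and score plants individually. Distinct classes suggest hidden variation.

6. Since relatives can agree through a shared rearrangement, rebuild the key double with an independent transporter allele. Test whether grain filling follows the intended mutations or cosegregates with the variant.

Evidence for such differences comes from one Arabidopsis locus, so their frequency in rice is unknown. Report unexamined lines as homozygous with flanking structure undetermined.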